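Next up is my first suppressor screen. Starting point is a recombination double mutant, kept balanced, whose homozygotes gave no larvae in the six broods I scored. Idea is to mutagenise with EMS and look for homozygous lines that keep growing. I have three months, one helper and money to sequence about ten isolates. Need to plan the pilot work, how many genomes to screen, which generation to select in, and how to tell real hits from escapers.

Select F2 homozygotes for producing viable F3, which captures recessive and maternal suppressors.

1. Spend two weeks measuring escape from 1,000 unmutagenised homozygotes, since six broods can't reveal rare survivors. Freeze the parent. In parallel, rederive the double from unbalanced heterozygotes or another balancer, since nT1 stocks may exaggerate lethality in some recombination doubles. If it then propagates, rethink the selection before mutagenising.
2. Treat balanced L4s with 50 mM EMS for four hours, in independent batches.
3. Aim for 5,000 effectively screened haploid genomes by week seven. That takes roughly 12,000 non-balancer F2s from at least 20,000 F1s, so borrow a sorter if possible.
4. Pool 50 homozygous L4s per plate and look for growth after two to three weeks.
5. Require growth through three transfers, and PCR both loci to exclude balancer carriers and recombinants. Escapers usually peter out.
6. Freeze hits, start backcrosses, and sequence nine independent isolates plus the parent, looking for repeatedly hit genes.

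If nothing grows, try a weaker allele.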